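Why would a molecule that is present fail to bind? A soluble, histidine-tagged protein fused to a positively charged peptide can run straight through the nickel column meant to catch it. Mild detergent treatment improves capture, possibly by uncovering the tag, though clumping could also be responsible.

Likewise, a protein may miss its lipid partner on a membrane already coated with blocking protein, which possibly covers the small lipid heads. Adding both proteins together helps. In each case, poor access may pass for absence.

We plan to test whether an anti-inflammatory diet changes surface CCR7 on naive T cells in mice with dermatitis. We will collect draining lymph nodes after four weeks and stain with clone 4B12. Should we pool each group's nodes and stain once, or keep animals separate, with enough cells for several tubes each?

This comparison also relies on one site being equally reachable in every sample, and anything sitting there lowers the reading. Here the site belongs to CCR7, and the cover is chemokine, especially CCL19, which can obstruct 4B12 without any receptor loss. If the diet lowers node chemokine, it could falsely appear to raise expression.

Choose separate animals, which also gives you replicates. The cover is already bound at harvest, so it must be stripped. Findings vary between laboratories, so check as follows.

1. Split each animal's cold suspension in two.
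2. Expose one aliquot to ice-cold 0.2 M acetic acid with 0.5 M NaCl, piloting 15–60 seconds. Mock-wash its partner.
3. Neutralize at once, wash twice and stain identically.
4. Suspect masking if the dimmer group catches up, and acid damage if the brighter group falls.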